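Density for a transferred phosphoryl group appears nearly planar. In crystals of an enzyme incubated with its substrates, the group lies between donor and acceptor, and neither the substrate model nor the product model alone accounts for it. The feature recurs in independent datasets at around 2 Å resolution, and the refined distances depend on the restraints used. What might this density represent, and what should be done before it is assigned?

The likeliest explanation is a mixture of substrate and product. Transfer inverts the phosphoryl group, so two overlapping tetrahedra average to something nearly planar at 2 Å. A reproducible equilibrium would recur across datasets, and the dependence on restraints shows that the data do not determine those distances.

The main alternative is a planar mimic. Any fluoride alongside magnesium or trace aluminium can generate a metal fluoride complex, and nitrate or vanadate deserves a look if present. A true metaphosphate or phosphorane is much less likely, because it would need extraordinary stabilisation.

First calculate an omit map, then refine substrate and product together with normal geometry and occupancies summing to one. Compare the residual density and B factors with those of the planar model, since R-free will barely discriminate. A donor to acceptor separation near 4 Å suggests a mimic or bonded intermediate, whereas 4.5 Å or more fits a mixture, though it cannot exclude metaphosphate.

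Then seek independent evidence. Analyse washed crystals by HPLC for both species, use fluorine NMR if fluoride is possible, and shift the substrate to product ratio, which should move a mixture's density. Higher resolution or phosphorus anomalous data would also help. If ambiguity remains, deposit the mixture and describe the density as consistent with it.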